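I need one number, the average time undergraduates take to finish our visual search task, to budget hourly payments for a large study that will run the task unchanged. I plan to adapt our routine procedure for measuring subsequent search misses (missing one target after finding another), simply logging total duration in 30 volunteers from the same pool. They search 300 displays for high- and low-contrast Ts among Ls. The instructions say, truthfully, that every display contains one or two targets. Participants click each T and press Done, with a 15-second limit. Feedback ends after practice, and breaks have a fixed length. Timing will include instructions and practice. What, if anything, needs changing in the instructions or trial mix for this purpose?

Your procedure was built to measure misses after a first find, so let's see whether anything in it distorts a measurement of duration. The instruction that there are one or two targets certainly affects when people stop. After finding two Ts they can press Done immediately, whereas after one they may keep looking, and they never have reason to accept an empty display. The proportion of single-target trials will therefore influence the total time.

That could matter if you were interpreting search strategies or predicting a different task. But the large study will use the same instructions and mix, so its participants will face the same stopping decisions. Adding empty displays or concealing the maximum would have you timing a task you aren't going to pay for.

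What about people speeding up with practice, or flagging once feedback ends? Your volunteers do all 300 displays under the same conditions, so both effects are included. Instructions and practice are on the clock, breaks are fixed, and the pool is the same. Hourly pay could in principle reward dawdling, but the 15-second limit caps the search portion at 75 minutes, which also limits how far one slow volunteer can pull the mean.

Then there is whether 30 people are enough. If the standard deviation were ten minutes, purely for illustration, the standard error would be about 1.8 minutes and the 95% interval a little under four minutes either way. That is reasonable precision for a budget, and since total cost depends on the mean, you are measuring the right quantity.

Nothing needs changing in the instructions or the trial mix. Run the 30 volunteers as planned and budget from their mean total duration.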